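It is tempting to think that a neural network layer must be a brain region's true counterpart if it matches best in two groups of listeners. Yet change the matching metric from one that reweights the network's features to one that doesn't, and another layer may win. Both groups were scored the same way.

Likewise, a confidence interval linking a weakly expressed gene to cancer survival is calculated from one processing of the sequencing reads. Another standard processing can change the conclusion for the same patients, possibly because scarce reads are assigned differently. In both cases, the stated uncertainty omits a choice that never varied.

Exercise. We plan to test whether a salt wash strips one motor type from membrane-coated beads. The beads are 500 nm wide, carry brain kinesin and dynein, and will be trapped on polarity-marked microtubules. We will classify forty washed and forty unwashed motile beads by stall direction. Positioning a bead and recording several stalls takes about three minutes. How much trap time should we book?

Solution. Four hours would buy one placement each, leaving orientation as unvaried as the metric or the processing above. Extra stalls resemble extra listeners. Only a small patch of bead reaches the track, and rotation is probably restricted, so even unwashed beads would mostly seem to have one motor type. Real stripping could be missed.

One-way stalls identify only the motors engaged in that orientation. Between recordings, lift the bead, switch the trap off briefly to let it tumble, and return it to the same microtubule. Unlike conflicting analyses, opposite directions give a definite answer: both motors are present.

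Count placements as trials. With plus-ward probability p, n independent active placements miss a motor with probability pⁿ + (1−p)ⁿ. Staying below 5% takes six at p = 0.5, so book at least 24 hours, rising to 56 for fourteen placements if p is 0.2.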